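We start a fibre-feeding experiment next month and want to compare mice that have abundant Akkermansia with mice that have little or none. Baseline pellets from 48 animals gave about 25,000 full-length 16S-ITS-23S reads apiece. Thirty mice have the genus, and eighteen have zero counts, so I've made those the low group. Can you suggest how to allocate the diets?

Confirm the groups before you allocate anything. Some of your eighteen could carry Akkermansia at 10% or higher, because long-amplicon workflows can lose an abundant genus in one sample and recover it in another. More reads cannot compensate for near-zero recovery, and the thirty positives do not validate the negatives. Misplaced carriers could hide a real difference in the response to fibre.

Run Akkermansia qPCR with independent primers, plus total bacterial qPCR, on all the baseline DNA, including extraction blanks and known positive material. Count any mouse clearly above the blanks as a carrier, and group it by its measured share of 16S copies. For the rest, the upper limit is the validated qPCR detection limit on that same scale. Then randomise diets by cage, balancing the confirmed groups. Leave any untested zero unclassified.

Not every laboratory sees these losses, and their frequency is unknown. Find out how your pipeline behaves by processing a mock community of mouse gut strains, remembering that a clean result applies only to its members.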